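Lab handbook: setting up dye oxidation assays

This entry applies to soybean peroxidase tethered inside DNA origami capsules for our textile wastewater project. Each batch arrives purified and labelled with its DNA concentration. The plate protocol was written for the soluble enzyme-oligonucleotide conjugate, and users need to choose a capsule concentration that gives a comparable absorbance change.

The label counts all capsules, while the signal depends on their loading and enzyme speed.

1. Assume no equivalence. HRP tubes can be fivefold slower per origami (oPD, pH 5; worse with TMB), yet well-loaded closed cages can increase turnover nearly tenfold (ABTS, pH 7.5). This disagreement is unexplained, and soybean peroxidase may differ again.
2. Measure blank-corrected initial rates for capsules and conjugate with your dye and buffer, because conditions may matter.
3. Divide the protocol concentration by r, the capsule-to-conjugate ratio of rates per mole, which already covers empty capsules.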